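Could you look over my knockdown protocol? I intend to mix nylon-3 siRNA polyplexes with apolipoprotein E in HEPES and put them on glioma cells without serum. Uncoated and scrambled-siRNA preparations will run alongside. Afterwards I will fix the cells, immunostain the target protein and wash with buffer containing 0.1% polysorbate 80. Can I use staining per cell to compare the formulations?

Start by checking when the detergent meets the cells. In your protocol, that is after fixation. Polysorbate 80 at this concentration abolishes uptake in serum-free glioma cultures when it is used to precoat the polyplexes before dosing. By the time you wash, uptake has finished and the cells are fixed, so there is no delivery left to block. Wash all wells alike, subtract staining background, and express each formulation's signal relative to its scrambled control. Then compare coated with uncoated. Keep your wash buffer and run the protocol as written.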